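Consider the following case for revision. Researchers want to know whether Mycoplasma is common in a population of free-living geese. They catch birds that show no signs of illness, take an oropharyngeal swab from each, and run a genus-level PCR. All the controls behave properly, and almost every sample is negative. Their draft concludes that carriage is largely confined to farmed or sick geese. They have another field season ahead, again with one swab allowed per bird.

Goose mycoplasmas reside mainly in the cloaca and reproductive tract, so a carrier often has a negative throat.

Question 1. Does the draft's conclusion follow?

No. Healthy wild geese can commonly be carriers, and throat sampling may overlook ninety percent or so of those detectable. Good controls show that the assay worked, but cannot show that the swab reached the organisms.

Question 2. What should the researchers do next season?

They should use their one swab in the cloaca, gently rotating a sterile synthetic tip against the wall at a depth of 1–2 cm. After cool transport in PCR-compatible medium and same-day freezing, they should repeat the genus PCR with an internal control for faecal inhibition. Positives per bird tested, reported by host and site, may rise from a few percent to a majority.

Question 3. How could they verify this choice?

They could sample both sites in fresh hunted carcasses and compare cloaca-only with throat-only positives. This is worthwhile because the supporting evidence is modest, and rates may differ by season or population.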